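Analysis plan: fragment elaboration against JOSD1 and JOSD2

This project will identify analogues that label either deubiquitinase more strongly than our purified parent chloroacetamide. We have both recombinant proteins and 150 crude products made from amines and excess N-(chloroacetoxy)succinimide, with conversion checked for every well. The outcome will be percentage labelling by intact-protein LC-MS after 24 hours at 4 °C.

Usual practice would quench every well with hydroxylamine, but carryover can abolish protein signal, and one homologue's tolerance does not predict another's. We will therefore first compare each protein's absolute signal after full incubation with DMSO, hydroxylamine, and quenched and unquenched amine-free blanks.

A sensitive protein will be screened unquenched if its unquenched blank stays predominantly unmodified. Otherwise, we will lower the ester or purify. Reagent-only wells will define background. Hits must label only once, outperform the parent and reproduce when purified. Rankings will remain separate by protein and quench condition.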